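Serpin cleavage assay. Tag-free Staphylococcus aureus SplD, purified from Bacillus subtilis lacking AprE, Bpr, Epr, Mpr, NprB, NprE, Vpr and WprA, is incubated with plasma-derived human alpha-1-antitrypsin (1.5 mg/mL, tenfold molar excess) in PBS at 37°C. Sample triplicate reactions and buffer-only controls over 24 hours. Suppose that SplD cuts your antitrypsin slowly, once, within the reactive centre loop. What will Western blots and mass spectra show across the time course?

Antitrypsin at 1.5 mg/mL and about 52 kDa is roughly 29 µM, putting SplD near 3 µM. Complete conversion therefore needs ten turnovers per enzyme, and even 10% conversion gives about 3 µM product, ample for mass spectrometry. A cut in the reactive centre loop separates a large fragment from a C-terminal peptide of roughly 4 to 5 kDa. These stay associated in PBS but separate in SDS or denaturing mass spectrometry conditions.

A co-purified host protease could also cut this exposed loop, and buffer-only controls would not reveal it. However, the strain lacks the eight major extracellular proteases, and purification reduces whatever remains. At an illustrative 0.1% molar contamination, about 3 nM, a contaminant would need to work a thousand times faster than SplD to match it, while escaping a roughly ten-thousandfold excess of serpin. That is possible but unlikely here, although a catalytically inactive SplD preparation would make the attribution firmer.

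SplD could itself run out if antitrypsin trapped it covalently. Trapping at every cut would stop conversion near 10% and give a complex around 70 to 75 kDa. This requires loop insertion to outrun deacylation, generally after cleavage at or immediately beside the normal reactive bond. Slow overall cleavage does not imply slow deacylation, and nothing given points to efficient trapping, so ordinary substrate turnover is the better expectation.

Western blots should show the intact band near 52 kDa gradually giving way to one near 47 to 48 kDa, probably as a close doublet with intact protein remaining at 24 hours. The small peptide will usually be missed on the blot. Mass spectra should show one growing C-terminal peptide of roughly 4 to 5 kDa whose mass locates the cut, while the large fragment appears as a spread of glycoforms. Buffer controls should remain essentially unchanged, including any cleaved material already in the plasma preparation.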